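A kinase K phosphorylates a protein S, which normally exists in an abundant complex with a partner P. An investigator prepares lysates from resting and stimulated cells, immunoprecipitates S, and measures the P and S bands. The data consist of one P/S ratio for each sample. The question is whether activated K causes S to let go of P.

Suppose every S initially carries one P. Let f be the fraction bound to K, and let stimulation remove P from a proportion d of that fraction. Assume altered complexes do not accumulate after K leaves.

An antibody against S samples unbound and bound complexes according to their abundance. Relative to rest,

P/S = (1 − f) + f(1 − d) = 1 − fd.

Setting f = 0.005 and d = 0.8 gives 0.996, which looks like no change.

An antibody against K excludes the unbound term, leaving

P/S = f(1 − d)/f = 1 − d.

The same event now gives 0.2. Because f cancels, rarity limits the yield without shrinking the effect.

Therefore, precipitate total K from ample lysate, blot K, S and P against an IgG control, and estimate

d = 1 − (stimulated P/S)/(resting P/S).

Check that S/K stays constant. Reduced binding alone lowers S/K while preserving P/S.

The derivation requires binding that survives washing. It also assumes stimulation does not make K prefer any existing P-free S, which would lower the ratio too.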